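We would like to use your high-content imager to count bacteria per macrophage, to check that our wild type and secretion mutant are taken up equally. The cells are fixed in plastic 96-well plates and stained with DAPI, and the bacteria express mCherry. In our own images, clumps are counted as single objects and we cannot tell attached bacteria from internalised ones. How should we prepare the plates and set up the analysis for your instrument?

Stain external bacteria before permeabilising, and estimate numbers from mCherry intensity so that clumps needn't be split.

Block your PFA-fixed cells without detergent, then add an antibacterial antibody and an Alexa Fluor 647 secondary. Internalised bacteria will be mCherry only. Fixation can make membranes leaky, so ideally stain new plates live on ice. Use black, thin-bottomed plates, an MOI around 5, well-dispersed bacteria and a 30 minute infection. Include uninfected and cytochalasin D controls.

Start at 40x with short z-stacks, covering 500 cells per well in triplicate. Segment using DAPI and a whole-cell stain, and exclude far-red-positive bacteria. Divide each cell's background-subtracted mCherry by the median single-bacterium intensity, measured separately for each strain.

Report percentage infected and bacteria per infected cell, checking a few fields by eye.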